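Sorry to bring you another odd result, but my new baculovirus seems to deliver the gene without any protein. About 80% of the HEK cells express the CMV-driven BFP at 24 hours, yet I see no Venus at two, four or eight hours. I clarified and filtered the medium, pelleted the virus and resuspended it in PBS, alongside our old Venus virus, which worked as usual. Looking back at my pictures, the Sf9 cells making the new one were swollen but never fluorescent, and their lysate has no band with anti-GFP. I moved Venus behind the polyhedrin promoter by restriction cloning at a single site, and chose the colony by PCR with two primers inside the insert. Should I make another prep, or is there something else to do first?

Check the plasmid first, because Venus is probably in backwards. Single-site cloning allows either orientation, and internal primers can't distinguish them. BFP has its own promoter, so it would still work, and another prep would repeat the result.

Run a PCR with a forward polyhedrin primer and a reverse Venus primer, using the old construct as a control if compatible, and send the plasmid for sequencing.

- If Venus is reversed, screen about ten more colonies this way, or reclone with two enzymes.
- If it faces forwards, look for a frameshift, stop codon or damaged promoter and correct it.
- If the plasmid is perfect, check the viral cassette and remake from a verified clone.

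Next time, confirm that the Sf9 cells glow by 48 to 72 hours before harvesting.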